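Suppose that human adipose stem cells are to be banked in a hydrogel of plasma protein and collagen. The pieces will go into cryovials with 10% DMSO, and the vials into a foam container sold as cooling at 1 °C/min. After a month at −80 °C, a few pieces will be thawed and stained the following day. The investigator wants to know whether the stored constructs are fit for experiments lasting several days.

A next-day stain can pass constructs that go on to recover poorly. Containers with the same rating can differ about threefold in cooling time, and these constructs look equally viable at 24 hours from a fast or a slow one. By 96 hours, those from the faster container have roughly three times the dead fraction and a quarter of the secreted IL-8, and their density has not risen. About nine cells in ten are still alive, so growth and secretion must be measured too.

1. Log the temperature of a medium-filled dummy vial in the loaded container. The fall from −10 to −40 °C should reproducibly take about 30 minutes or somewhat longer.
2. If it does, run a pilot in that container. If it is much faster, divide one batch between it and a slower container, such as polyethylene foam with a conductive core. Using one batch matters, since cell or gel differences, rather than cooling speed, could explain the poorer recovery.
3. Seed pieces about 1 cm across at 1.2 × 10⁵ cells/mL of gel and culture for 72 hours. Keep some unfrozen as controls.
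4. Hold the rest in medium with 10% DMSO, inside the container, at about 5 °C for 20 minutes. Freeze and store at −80 °C. Storage at −40 °C impairs growth and secretion even after slow cooling.
5. Thaw to 37 °C, wash in phosphate buffer and culture each piece in 2 mL of medium.
6. At 24 and 96 hours, count all nuclei with Hoechst 33342 and dead nuclei with TO-PRO-3 in ten Z-stack fields. Measure the gels, as shrinkage can inflate next-day density by a third to a half. Assay IL-8 and VEGF by ELISA.

Look for a stable dead fraction, rising cell numbers and accumulating secretion, though below control levels. Keep your container if it delivers these, and switch if the slower one does better. If neither succeeds, review the storage temperature or cryoprotectant.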